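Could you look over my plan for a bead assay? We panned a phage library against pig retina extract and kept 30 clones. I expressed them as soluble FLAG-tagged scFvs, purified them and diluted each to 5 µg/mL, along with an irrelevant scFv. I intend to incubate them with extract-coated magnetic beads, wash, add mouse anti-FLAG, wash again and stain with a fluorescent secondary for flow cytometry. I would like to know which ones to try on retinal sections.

Your plan is sound, including the first wash. The order needs rethinking when untitred phage supernatants are detected with anti-pVIII, because high producers leave more nonspecifically stuck particles and can pass as binders. Keeping free phage present during primary staining can flatten that background, probably by soaking up spare antibody.

You are using purified scFvs at one concentration, so there are no phage particles and no differences in input. Leaving unbound scFv in the well would tie up anti-FLAG and could cost you signal.

Confirm the bead coating with an antibody to a known retinal protein. Incubate equal amounts of beads with each scFv, wash, add anti-FLAG, wash, and apply the secondary. Include replicate wells of the irrelevant scFv and a well with only the detection antibodies. Record the geometric mean fluorescence of 10,000 events, and divide by the average for the irrelevant scFv.

Take clones that stand clearly above the control's scatter on to sections. A modest signal may simply mean a scarce antigen, so do not read brightness as affinity.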